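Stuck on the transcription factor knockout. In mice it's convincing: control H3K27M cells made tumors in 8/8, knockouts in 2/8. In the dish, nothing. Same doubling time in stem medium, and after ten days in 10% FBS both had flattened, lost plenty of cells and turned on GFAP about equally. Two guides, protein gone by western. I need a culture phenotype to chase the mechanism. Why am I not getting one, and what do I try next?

My best bet is that you stopped too early. Stem medium can mask a dependency, and glioma cells can flatten and express GFAP without permanently leaving the cycle. After two to three weeks of death in serum, rare H3K27M control cells may regrow floating spheres while the knockouts can't.

Seed one million cells that never saw serum per uncoated T25 in DMEM/F-12 with 10% FBS, including both guides. Change half the medium twice weekly, spinning down and returning floaters. Check some with trypan blue, since more dead ones in knockouts would suggest a survival defect. At four to five weeks, count floating spheres in ten random fields per flask, in three independent experiments. For mechanism, harvest spheres and attached cells separately, because attached controls can silence your factor and resemble knockouts.

Some lines never regrow spheres, so also wash, dissociate and replate live cells from parallel serum flasks in stem medium at 1 to 1,000 per well, with 12 to 24 wells per dose. Include untreated cells. Score sphere-positive wells after two to three weeks and compare frequencies with ELDA. A gap that appears or widens after serum is also a phenotype.

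If both still come out equal after ten weeks in serum, the factor may matter only under conditions closer to the brain. Try tenfold and hundredfold lower growth factors at low density, then neuron coculture or brain slices. Failing that, compare grafts at one to three weeks for cell number, Ki67 and cleaved caspase-3, which will tell you which process to model.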